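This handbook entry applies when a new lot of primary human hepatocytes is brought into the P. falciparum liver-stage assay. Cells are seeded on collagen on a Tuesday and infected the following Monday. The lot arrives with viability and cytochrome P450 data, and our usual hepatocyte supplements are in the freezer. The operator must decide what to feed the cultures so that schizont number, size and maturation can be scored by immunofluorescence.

1. Do not default to the maintenance cocktail of forskolin, SB431542, IWP2, DAPT and LDN193189. It keeps cells differentiated, but schizonts are likely to be scarcer and smaller than in B27 medium, even though three components are useful separately. The reason is unknown.

2. Prepare serum-free Williams' E with B27 as the base. Cells in conventional serum medium lose much of their permissiveness two to five days after seeding. B27 buys about another week, whereas omitting serum alone achieves little.

3. Select one additive according to the parasite readout, because their benefits differ. IWP2 at 0.5 µM raises size, DNA content and MSP1. SB431542 at 10 µM mainly raises counts and MSP1. DAPT at 5 µM raises counts and size. Leave out forskolin and LDN193189, which offer no clear benefit.

4. Begin treatment on Wednesday, renew it daily, and restore it after the three-hour inoculation. Returning to serum medium erases the gain from IWP2.

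5. Run every proposed mixture beside the base and its best single ingredient, with one donor and one sporozoite batch. Reject it unless it beats both. This is the deciding step, because neither host quality nor single-compound results tell you how a combination will behave.

6. Image five and seven days after infection, since sizes have not diverged by day three. Record counts, HSP70 area, DAPI and MSP1 individually. Count host nuclei so that detachment is not mistaken for poor infection.

7. Measure roughly 100 schizonts per well and compare medians over three or more independent experiments, because infections vary.

8. Include the Wnt activator CHIR99021 at 3 µM. Smaller day-five schizonts with unchanged counts support Wnt dependence, although direct drug action on parasites is not ruled out.

9. Verify the cocktail's penalty locally, since it rests on limited, mostly day-five evidence. Reassess all these choices for freshly plated cells, co-cultures or cell lines.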